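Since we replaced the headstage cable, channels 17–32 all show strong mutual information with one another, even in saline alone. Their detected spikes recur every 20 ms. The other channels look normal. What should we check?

Check the ground and reference connections through the new cable first. A 20 ms period means 50 Hz mains pickup, and the same artifact crossing threshold on all 16 channels explains the mutual information.

Refit the old cable in the same saline setup, if it still works. If the artifact disappears, the new cable or its seating is responsible. Then work through these, powering down before replugging:

1. Reseat both ends and look for bent or recessed pins. A block of 16 channels often shares a connector or reference, so one bad contact can affect them all.
2. Test the disconnected cable for continuity on ground, reference and shield while flexing it, and compare its pinout with the old one. Replace it if either is wrong.
3. Confirm that the bank's reference wire, jumper and software setting survived the swap. Short its inputs and reference to ground: if it goes quiet, look on the electrode side.
4. Move the cable away from power supplies, ground the rig at one point, and switch off nearby equipment one item at a time.

If it persists with a known good cable, try another headstage or port. Avoid relying on a notch filter, since spike-like pickup contains many harmonics. For data recorded since the swap, subtract the median of channels 17–32 from each of them, redetect spikes and check that the 20 ms periodicity is gone.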